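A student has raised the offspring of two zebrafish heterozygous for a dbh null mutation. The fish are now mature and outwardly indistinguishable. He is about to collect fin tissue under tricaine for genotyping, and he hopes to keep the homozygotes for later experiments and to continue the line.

**Question 1. What concentration should he prepare, and for which fish?**

He should use 0.08 mg/ml for all of them from the start, for example 20 ml of buffered 4 mg/ml stock made up to one liter with system water. Adult homozygotes survive this but often die after the conventional 0.16 mg/ml. He should wait for loss of balance and of the tail-pinch response before cutting, without strengthening the bath.

**Question 2. Why not begin conventionally and reduce the dose if necessary?**

Three quarters of the fish are wild type or heterozygous, so early success says little about the mutants. His first warning could be a dead homozygote. Since the reduced dose is supported only by one laboratory's experience, he should still monitor recovery through the next morning and compare outcomes by genotype, including any deaths.

**Question 3. Once identified, should homozygotes become the main breeding stock?**

No, because they sometimes die during or shortly after mating. Heterozygotes should carry the line. Homozygous females are fertile and can be bred when needed, with spares available, minimal handling and a check afterward.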